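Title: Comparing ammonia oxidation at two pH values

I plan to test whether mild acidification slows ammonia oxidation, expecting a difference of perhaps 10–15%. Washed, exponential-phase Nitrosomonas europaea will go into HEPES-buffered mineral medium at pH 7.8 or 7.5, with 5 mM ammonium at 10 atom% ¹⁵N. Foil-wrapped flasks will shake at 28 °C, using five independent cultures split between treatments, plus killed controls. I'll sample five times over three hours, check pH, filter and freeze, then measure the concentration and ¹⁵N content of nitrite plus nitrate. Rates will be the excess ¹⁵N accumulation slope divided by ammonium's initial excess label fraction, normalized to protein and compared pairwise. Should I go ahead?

With an expected effect of 10–15%, even a modest bias between the two pH treatments would matter. The clearest difference is free ammonia, which I estimate at roughly 0.2 mM at pH 7.8 and 0.1 mM at pH 7.5. Because ammonia is the substrate, that shift is part of how acidification slows oxidation. It would only confound a claim about pH acting independently of substrate availability.

More ammonia could evaporate at the higher pH, but only a few percent of the pool is uncharged, and losses over three hours should barely alter its concentration or labelling. Isotope fractionation is also unlikely to matter. It shifts the tracer rate by a few percent at most, in the same direction and by a similar amount in both treatments.

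Using the initial label fraction would mislead if unlabelled ammonium entered the pool during incubation. Washed cells in mineral medium should release very little compared with 5 mM, however. Carried-over nitrite adds no excess label, and measuring both concentration and isotope content accounts for its dilution of the product. Nitrogen diverted into biomass or gases could vary with pH, but should be a small share in aerated flasks, while killed controls cover abiotic conversion.

Oxidation produces acid, so the treatments could drift by different amounts. Both lie within the useful range of HEPES, and your pH checks would expose meaningful drift. Five time points should reveal a substantial lag or curvature. Three hours is also well short of a typical doubling time, so differential growth should have little effect on protein normalisation within each split culture.

Go ahead as planned. I am fairly confident that none of these risks is large enough to create or conceal a difference of the size you expect.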